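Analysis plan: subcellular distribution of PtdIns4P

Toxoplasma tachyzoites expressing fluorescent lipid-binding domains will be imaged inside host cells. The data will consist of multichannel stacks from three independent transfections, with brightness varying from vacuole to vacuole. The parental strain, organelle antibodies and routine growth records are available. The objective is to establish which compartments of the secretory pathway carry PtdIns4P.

Base the map on a weak binder such as GOLPH3, at expression levels that leave dense granules looking as they do in probe-free parasites. Selecting the clearest, brightest cells would mislead, because a plentiful high-affinity domain such as P4M can produce an apical mass of small, cargo-filled vesicles that passes for the Golgi. Growth records will not count as validation, since affected parasites multiply normally.

1. All samples, including the parental strain and a non-binding probe control, will be stained for the granule protein GRA3.
2. Granules will be scored from GRA3 alone as dispersed, clustered or absent, covering at least 50 vacuoles per condition per transfection.
3. Cells will be binned by total probe fluorescence. Only bins matching the parental granule pattern will enter the map, whichever probe is used.
4. Accepted signal will be assigned to the trans-Golgi by overlap with TgSORTLR.

Bright foci accompanied by excess cargo clustering will be reported separately as probe-induced. Conclusions will cover the locations of pools, because these images cannot establish their relative sizes.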